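Two changes that cancel on a measuring scale can make one molecule pass for another. Those who produce disordered proteins in yeast can be caught this way. The host trims the chain, which should speed it through a gel, but also attaches sugars, which hold it back. A piece is then mistaken for the intact protein, however often the gel is repeated.

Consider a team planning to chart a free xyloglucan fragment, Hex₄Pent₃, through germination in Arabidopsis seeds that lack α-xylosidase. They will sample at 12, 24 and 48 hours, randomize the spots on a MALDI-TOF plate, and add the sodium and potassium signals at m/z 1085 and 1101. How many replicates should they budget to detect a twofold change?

Before any power calculation comes the fact that their peak, like the yeast band, is recognized only by its location, where compensating differences are invisible. A sugar carrying sodium is about 16 Da lighter than one carrying potassium, and an added oxygen restores almost exactly that amount. The lighter metal corresponds to the trimming, and the oxygen to the attached sugars. More replicates would merely sharpen an inflated total, which could even stay flat while one form replaced the other.

In these germinating mutants, much of the fragment can be oxidized, so 1101 cannot simply be booked as potassium. The team should first fund a pilot using high-resolution negative-mode LC-MS/MS, which dispenses with metal adducts. The unmodified sugar appears at 1061.341 and the oxidized sugar at 1077.336, confirmed when fragmentation removes 136 Da rather than 120. They should normalize each to a stable reference peak, then set the replicate number from the batch-to-batch variation of each form.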